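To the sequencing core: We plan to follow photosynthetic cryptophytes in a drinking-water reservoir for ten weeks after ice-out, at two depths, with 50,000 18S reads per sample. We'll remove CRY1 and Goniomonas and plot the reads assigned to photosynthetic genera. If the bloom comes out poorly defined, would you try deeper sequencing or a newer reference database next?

Thanks for writing ahead. Both options leave a name standing as the only evidence of what a cell does. Such labels earn their reputation on a limited set of cells, and elsewhere can take in others. Fly geneticists meet this with a "heart" driver that also damages wings, probably by acting in the wings' own pumps, so the heart is blamed for too much lost lifespan.

Your genus names owe their reputation to pigmented members. Yet reservoir cryptophytes without chloroplasts can be plentiful before the bloom, and seem to be filed under those names too. The evidence is narrow and indirect, but such cells would raise your baseline or add a false peak. Deeper sequencing would simply read them more often, and no database can be assumed to separate them.

Removing CRY1 and Goniomonas won't deliver a photosynthetic curve, so please base yours on cells scored for plastids. With every DNA sample, keep Lugol's-preserved water for settling counts. Fix a second aliquot with Lugol, formaldehyde and thiosulfate, filter at 0.8 µm within 24 hours, and freeze. Run CARD-FISH with a general cryptophyte probe, and plot the concentration of positive cells showing chloroplast autofluorescence at each depth.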